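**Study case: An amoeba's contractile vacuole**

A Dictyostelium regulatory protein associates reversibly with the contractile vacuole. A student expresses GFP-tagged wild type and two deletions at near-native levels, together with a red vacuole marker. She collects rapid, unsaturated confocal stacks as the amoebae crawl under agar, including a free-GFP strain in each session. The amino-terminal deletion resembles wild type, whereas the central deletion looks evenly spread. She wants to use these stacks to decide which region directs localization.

**Question 1. Does anything about the preparation prevent her from trusting these patterns?**

No. The danger for a reversibly bound protein arises when cells are fixed and permeabilized. Soluble molecules can leak away, so a construct with little remaining targeting may resemble wild type, even in an experiment where another looks dispersed. Real organelle signal can vanish too. Her amoebae, however, were crawling during acquisition. They were alive and intact, with bound and free protein both present, so she can analyze the stacks directly.

**Question 2. How should she put numbers on the comparison?**

First, she selects roughly 20–30 cells per construct from independent experiments, at comparable stages of vacuole filling. Second, she segments the vacuole using only the red channel, trying the mean plus five standard deviations as a threshold. Third, she outlines the cells, inspects both sets of masks and applies the same final settings everywhere. Fourth, she subtracts background and calculates, for every cell:

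Vacuolar percentage = 100 × summed green signal in the vacuole mask / summed green signal in the whole cell.

Finally, she compares each deletion with wild type and with free GFP. Wild type sets the normal level, which may be well under half. Free GFP shows how much signal enters the mask merely through overlapping cytoplasm.

**Question 3. What may she conclude if the numbers agree with her impressions?**

She may draw the ordinary conclusion that, under these conditions, the amino terminus is dispensable and the central region is required for efficient targeting. This does not establish that the central deletion never binds, or that the amino-terminal deletion is functional. Function would need a rescue test in cells lacking the native activity.

Findings on fixation artifacts are inconsistent across proteins, so she should check any future staining protocol against these stacks, construct by construct. Her current localization result stands without further imaging.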